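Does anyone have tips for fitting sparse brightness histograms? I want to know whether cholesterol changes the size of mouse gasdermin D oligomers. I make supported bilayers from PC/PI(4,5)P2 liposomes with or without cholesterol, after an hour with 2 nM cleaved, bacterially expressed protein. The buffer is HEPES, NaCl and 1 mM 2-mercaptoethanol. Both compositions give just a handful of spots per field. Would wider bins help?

Rebinning cannot recover protein that washed off. Your mercaptoethanol is the first suspect, because at this protein concentration it can keep gasdermin D from staying on membranes, as can 1 mM DTT or TCEP. Leave it out, including carryover from the gasdermin and caspase stocks. Not every lab sees this, so image each lipid mixture with and without it. Count spots per area, and only then compare sizes. Also, don't assume your cysteines need protecting. Bacterially made gasdermin D may arrive S-acylated, which an acyl-capture assay can reveal.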